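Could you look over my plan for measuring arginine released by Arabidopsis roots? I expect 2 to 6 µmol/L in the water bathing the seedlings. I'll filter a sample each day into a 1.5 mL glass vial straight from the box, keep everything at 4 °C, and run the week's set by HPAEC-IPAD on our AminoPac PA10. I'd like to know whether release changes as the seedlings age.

Collect into polypropylene vials, and use them for standards and blanks too. In unwashed glass, even pure water develops a peak overlapping arginine, rising from around 0.6 µmol/L of apparent arginine to around 2.4 over a refrigerated week. Your earliest samples wait longest, so steady release could look like a decline. We only know this of one supplier's glass, and you can check yours by running fresh and week-old water from both vial types alongside a low standard. With so little arginine expected, start the collection in polypropylene.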